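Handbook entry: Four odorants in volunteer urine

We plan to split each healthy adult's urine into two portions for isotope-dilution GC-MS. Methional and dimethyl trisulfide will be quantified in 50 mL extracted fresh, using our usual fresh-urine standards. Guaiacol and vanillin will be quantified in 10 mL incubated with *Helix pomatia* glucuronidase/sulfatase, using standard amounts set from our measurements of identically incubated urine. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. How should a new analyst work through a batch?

The two sulfur compounds are measured only in the portion that never meets the enzyme. Overnight treatment with the snail preparation typically raises both about ten- to fifteenfold, although neither has an obvious conjugation site, so a fresh-urine spike is usually too small when they are measured after treatment. Here they are measured fresh, and the phenol standards already match treated levels. The usual procedure applies.

1. Divide the fresh urine into 50 mL and 10 mL portions before adding any reagent, so that the sulfur results describe untreated urine.

2. Add the usual labeled methional and dimethyl trisulfide to the 50 mL portion, followed by 25 mL of dichloromethane. These spikes suit the concentrations expected in it. Take this portion straight to step 5.

3. Mix the 10 mL portion with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL). Incubate at 37 °C for 15 hours to release the conjugated phenols.

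4. Add the established amounts of labeled guaiacol and vanillin to the incubated portion, followed by 10 mL of dichloromethane. Those amounts already allow for the rise on treatment, so they need no multiplier.

5. Stir each portion for 30 minutes to extract the odorants together with their standards.

6. Isolate the volatiles by solvent-assisted flavor evaporation at 50 °C, which leaves nonvolatile material behind. Re-extract the untreated portion's aqueous distillate with dichloromethane to recover odorants remaining in the water.

7. Dry each extract and concentrate it to 100–200 µL, so that trace compounds can be detected by GC-MS.

8. Calculate concentrations from the usual calibration and each portion's original urine volume. Report methional and dimethyl trisulfide for fresh urine, and guaiacol and vanillin for treated urine.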